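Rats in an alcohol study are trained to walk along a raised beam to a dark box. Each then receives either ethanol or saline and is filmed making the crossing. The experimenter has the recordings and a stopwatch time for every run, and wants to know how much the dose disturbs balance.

Consider what produces a crossing time. A rat waits for a seconds, covers length L at speed v, and loses d seconds on each of k slips:

T = a + L/v + kd.

If slips cost both groups equally, the treated-minus-control difference is:

ΔT = Δa + LΔ(1/v) + dΔk.

Poor balance makes the last term positive. However, an animal that hesitates less or rushes makes the other terms negative. The sum can have either sign, so time alone cannot measure balance.

It follows that k must be counted directly. Score slips and falls from video, time waiting and traveling separately, and compare each with a two-sided test. Extra slips indicate impairment even when T shrinks.

Huntington's mice show that this is a practical concern. BACHD mice aged 2 to 12 months and young N171-82Q mice can finish pole or beam tasks ahead of controls while doing badly on the rotarod. The cause is untested and reports conflict, so establish the direction for your own strain, age, dose and beam in a pilot.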